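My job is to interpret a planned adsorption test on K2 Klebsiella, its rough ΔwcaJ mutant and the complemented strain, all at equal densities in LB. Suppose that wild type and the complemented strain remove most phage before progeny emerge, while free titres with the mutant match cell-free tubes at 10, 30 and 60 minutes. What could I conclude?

An unrelated mutation would be the standard objection, but restoration by complementation would answer it.

I'd still be letting one deletion stand for total loss, and partly disabled systems can give sizeable signals. Rough mutants can keep large polysaccharide and slowly adsorb most of a phage, probably on that polymer, suggesting a receptor that isn't there. Labs see this inconsistently, which is why late binding should be checked in each strain.

To mislead me, though, leftovers would have to produce some binding. In this outcome, adsorption stays at background for the full hour, so there is no residual signal to misassign, and no call for extra mutants or a gel.

I would take the ordinary reading: under these conditions, detectable adsorption requires wcaJ, which supports capsule as the phage's primary receptor.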